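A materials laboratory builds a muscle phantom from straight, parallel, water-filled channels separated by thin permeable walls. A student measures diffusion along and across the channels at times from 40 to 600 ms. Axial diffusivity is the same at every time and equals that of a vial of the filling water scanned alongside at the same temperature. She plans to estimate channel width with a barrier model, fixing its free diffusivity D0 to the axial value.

**1. When does fixing D0 to axial diffusivity cause bias?**

It does so when axial diffusivity differs from the free diffusivity that governs motion between the barriers. In living leg muscle, D0 fitted from radial data tends to be about 10% below the axial value. Using the axial value there probably exaggerates restriction, making diameters too small and permeabilities too large.

**2. Does that concern apply to this phantom?**

It does not. The channels hold plain water, whose free diffusivity is the same in every direction, and the vial measures it independently. Because axial diffusivity matches the vial, it is the right D0. Applying a muscle correction of 0.9 would set D0 too low and inflate the widths.

**3. How should she proceed?**

She should fix D0 as planned and fit the random permeable barrier model to radial diffusivity against time, estimating the time scale τ and barrier density ζ. Channel width is then 2√(D0·τ)/ζ. As with any fit, she should inspect the residuals and report uncertainty, since different τ and ζ pairs can give similar curves.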